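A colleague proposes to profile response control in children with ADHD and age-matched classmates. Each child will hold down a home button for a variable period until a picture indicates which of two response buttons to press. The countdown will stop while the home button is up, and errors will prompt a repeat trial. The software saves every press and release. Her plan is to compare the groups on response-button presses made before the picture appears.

The plan needs a second main outcome. A child who lets go of the home button and presses it again, without touching a response button, currently gets the same score as one who holds steadily.

That omission matters in rats heavily exposed to ethanol before birth. In a similar task with a pausing timer, they withdraw and return more than controls, most clearly on long holds, while premature choices show no clear increase. Whether children with ADHD do likewise is a separate question, which her logs will let her examine.

She should first name release-and-return events and premature presses as separate main outcomes, to be retained whatever the findings. A release qualifies only if it precedes the picture and the child returns home without pressing either response button. After removing the repeat trials that follow errors, she should divide each child's two counts by the number of trials remaining. Neither measure should replace the other, since they may capture different things.

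Before collecting data, she should also choose a single outlier rule for both measures. Trimming only the releases could give them an artificial edge. If she wants to separate short and long waits, she should set the boundary now to suit her own task, remembering that longer waits provide more chances to let go.

Next, she should compare the two standardized group differences directly, allowing for both scores coming from the same children and for any siblings. A significant result on just one does not show that it is the more sensitive measure. That claim is warranted only if its group effect is clearly larger.

Finally, she should call the releases hold breaks. A lifted finger might be a checked impulse or ordinary fidgeting, and a stronger interpretation would need video or movement recordings.

I recommend proceeding once hold breaks are written into the protocol alongside premature presses.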